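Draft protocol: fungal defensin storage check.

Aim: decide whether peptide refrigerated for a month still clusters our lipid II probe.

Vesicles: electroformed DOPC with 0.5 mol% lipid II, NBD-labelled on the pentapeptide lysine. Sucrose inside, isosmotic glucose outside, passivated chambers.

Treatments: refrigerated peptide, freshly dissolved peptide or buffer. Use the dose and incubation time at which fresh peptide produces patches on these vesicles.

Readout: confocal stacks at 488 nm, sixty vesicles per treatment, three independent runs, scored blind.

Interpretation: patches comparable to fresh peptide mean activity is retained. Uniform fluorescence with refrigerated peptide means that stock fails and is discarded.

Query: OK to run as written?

Active defensin would be expected to gather labelled lipid II into patches, while inactive peptide should leave the membrane uniform. The discard rule would mislead if a good stock could also give uniform fluorescence. That might happen if NBD on the lysine obstructed binding, if neutral DOPC recruited too little peptide, or if the sugar solution lacked ions needed for assembly. However, fresh peptide already produces patches on these vesicles at the chosen dose and time, which rules out those explanations as barriers here. The fresh control in each run would also expose a bad vesicle preparation.

The reverse error would be patches appearing with a failed stock. Spontaneous probe clustering or contact with the chamber could cause this, but DOPC is fluid at room temperature, the probe is dilute, the surfaces are passivated and the buffer group would reveal such artefacts. Peptide aggregates carry no label, so they would not appear as NBD patches without recruiting the probe. Bleaching should affect all treatments similarly, and osmotic matching limits membrane folds.

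A modest loss of potency could go unnoticed at a single dose, but the stated aim is only to establish whether the stored peptide still clusters the probe under working conditions. The assay measures that directly, and sixty vesicles per treatment across three independent runs, scored blind, should readily distinguish patchy from uniform membranes.

None of these concerns is likely to change the decision, so the protocol can be run as written with good confidence.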